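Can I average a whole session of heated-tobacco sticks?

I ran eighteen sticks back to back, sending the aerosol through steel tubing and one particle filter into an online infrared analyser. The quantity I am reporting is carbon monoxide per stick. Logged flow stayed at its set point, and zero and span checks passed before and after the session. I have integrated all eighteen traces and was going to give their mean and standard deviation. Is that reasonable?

Yes, average all eighteen and give the standard deviation. Keeping only the earliest sticks matters when you measure nicotine through such a path, because condensate can build up and absorb it, lowering and delaying later peaks. Your analyte is carbon monoxide, which passes through the filter and is not appreciably retained by those deposits. Your flow and calibration also held. Dropping the later sticks would therefore cost precision without removing any bias, so go ahead with your background-corrected integrals and state the puffing regime.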